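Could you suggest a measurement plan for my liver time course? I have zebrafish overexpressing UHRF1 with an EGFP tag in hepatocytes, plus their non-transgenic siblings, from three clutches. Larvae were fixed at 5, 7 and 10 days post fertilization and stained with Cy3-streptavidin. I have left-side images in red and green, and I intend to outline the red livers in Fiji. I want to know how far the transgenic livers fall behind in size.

Red outlines would exaggerate the deficit and could score existing livers as absent. Streptavidin detects endogenous biotin, and UHRF1-overexpressing livers lose staining by day 7 while siblings retain it.

First trace your day 5 transgenic left lobes independently in each channel. Calculate d = ln(EGFP area / Cy3 area) per larva. Check that exp(mean d) and its confidence interval lie near one, with no trend against size. If so, trace EGFP in transgenics and Cy3 in siblings throughout. Otherwise, measure sections. Later agreement is assumed, so inspect some older livers anatomically.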